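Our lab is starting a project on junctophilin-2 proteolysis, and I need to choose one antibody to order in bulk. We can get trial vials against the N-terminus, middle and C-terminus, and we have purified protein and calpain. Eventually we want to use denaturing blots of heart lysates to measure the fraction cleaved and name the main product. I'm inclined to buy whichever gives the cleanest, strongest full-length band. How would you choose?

Choose by how faithfully each antibody reports a digest whose composition you know. In calpain digests of purified junctophilin-2, a mid-region antibody can show the intact protein and largest fragment strongly while barely showing shorter fragments that contain its whole epitope. An N-terminal antibody can favor the small forms instead. My own guess is that they bind some forms better than others. Whatever the reason, a handsome full-length band doesn't establish that you will see the products.

1. Digest the purified protein with 0.01, 0.1, 1 and 10 U/ml calpain. Pick a reaction containing both intact protein and fragments.
2. Run a few dilutions of it on four gels. Stain one with Coomassie and blot the others with your candidates, avoiding saturation.
3. Identify the bands using mass spectrometry and the three antibody patterns, so you know which forms contain each epitope.
4. Divide each Coomassie intensity by the mass calculated from that form's sequence. This approximates relative molar amounts.
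5. For each antibody, compare its fragment-to-intact ratios with the molar ratios, counting only forms that carry its epitope.
6. If none agrees, see whether calibration rescues one. A form's response factor is its blot signal divided by its relative molar amount, and you divide experimental bands by their own factors. Treat these as provisional until they give the right proportions for an independent digest. For a fragment that is scarcely visible, look for a different antibody.
7. Spike the digest into denatured heart lysate and check that each fragment you need is detectable. Behavior in lysate could differ from that in a clean digest.

The C-terminal vial is a promising candidate, since an antibody to that end can find the same C-terminal products as antibody-free methods, but put yours through every step.

Order the antibody that matches the stain and detects the spiked fragments, with a successfully calibrated one as second choice. If none qualifies, postpone the bulk order and use the trial vials only to follow individual bands across conditions.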